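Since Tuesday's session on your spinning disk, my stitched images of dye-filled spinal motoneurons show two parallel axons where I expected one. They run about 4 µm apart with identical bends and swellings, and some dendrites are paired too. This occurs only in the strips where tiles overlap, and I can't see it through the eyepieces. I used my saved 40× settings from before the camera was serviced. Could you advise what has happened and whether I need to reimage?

This is almost certainly a stitching artifact, and you probably won't need to reimage. Identical bends and swellings, confined to the overlaps and absent through the eyepieces, mean that one axon is being drawn twice from misaligned tiles.

Most likely the camera was remounted at a slightly different angle, so your saved settings no longer match its orientation to the stage. A rotation of just under one degree gives a 4 µm error across a 250 µm field. The other candidate is a changed effective pixel size, if the adapter or relay optics were disturbed.

To tell them apart, open two neighboring raw tiles, confirm that the axon is single in each, and find the same swelling in both. With the tiles at their recorded stage positions, a displacement along the seam indicates rotation, whereas one across the seam, in the direction of stage travel, indicates a scale error. You may have some of each.

To rescue the data, restitch the raw tiles in Fiji using Grid/Collection stitching with "Compute overlap" enabled, or use BigStitcher. Register on the dye channel and apply the same positions to any others. If the scale has changed, correct the pixel size using a stage micrometer image. Inspect several seams afterward, and redo any tracing or measurements made on the doubled mosaics, since lengths and branch counts could be inflated.

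Before your next session, we should recalibrate the camera angle and pixel size at 40× and test a 2 by 2 mosaic with 10 to 15% overlap. Save fresh settings then, because loading the old ones may restore the outdated calibration.

Reimaging is only necessary if you kept just the fused images, or the overlaps contain too little detail to register. Keep the slides cold and dark until you've checked the restitched version.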